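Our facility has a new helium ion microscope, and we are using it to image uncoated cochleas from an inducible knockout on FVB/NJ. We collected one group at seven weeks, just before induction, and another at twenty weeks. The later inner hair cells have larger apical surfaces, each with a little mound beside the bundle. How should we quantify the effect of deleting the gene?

These images arise from electrons released at the specimen's surface, so they show contours without revealing the interior. Normal FVB/NJ cuticular plates can broaden and form knobs by roughly four months, which means your comparison mixes deletion with aging. That evidence comes from a single colony, so check yours with identically treated twenty-week controls that retain the gene. Measure area and mounds against them at matching positions and tilt. Examine ambiguous mounds in radial sections by transmission electron microscopy. Uniformly dense plates favor aging, while discontinuous or displaced plates indicate pathology.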